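In cryo-EM, a small protein can look truncated in unsupported ice and complete but preferentially oriented on graphene oxide (GO). The natural response is to discard the unsupported data and tilt the GO grids. Yet those data can hide an intact minority with the missing views.

Human kinesin-binding protein (KBP, 72 kDa), imaged at 300 kV with a Volta phase plate, behaves this way. On GO at 0.02 mg/ml, nearly all particles are intact, but the map is smeared. In unsupported ice at 0.15 mg/ml, the map lacks about a third of the helices, yet about a fifth of the particles are intact, with broad views that complement those on GO.

The preparation sets the intact fraction and orientation bias, so the missing density is not a permanent defect. Partial unfolding at the air–water interface is a likely but unproven explanation, and GO might instead stabilize an already disordered region.

For KBP, and as the starting point for similar proteins, do the following.

1. Return to the full unsupported particle stack, remove the dominant partial classes and repeat 2D classification with more classes.
2. Keep sharp, complete classes, even sparse ones, using the GO classes to recognize them. Rely on this 2D selection, as limited evidence suggests 3D classification separates the two forms less accurately.
3. Merge the intact particles from both preparations. With enough unsupported particles, this turns a smeared map into an isotropic one.
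4. If intact particles are too few, collect more untilted data in thin unsupported ice. Holey gold at 0.3 mg/ml works and can supply over half the final particles.

Check that the recovered classes add views that are scarce on GO. After merging, confirm that directional resolution improves and the previously missing region stays clear.

Recovery works for KBP in thin ice on holey carbon and holey gold, but thicker ice gives unusable classes. It isn't established for other proteins or without a phase plate. Don't assume it extends to the KBP–KIF1A motor domain complex, where limited evidence shows no clear complex classes in unsupported ice.

Tilting costs signal and gives mixed results, but can improve maps even below 100 kDa. In unsupported ice without a phase plate, 30–35° tilts can make an 80 kDa enzyme's poor maps nearly isotropic, or improve a 43 kDa kinase's isotropy while leaving resolution modest. Failure at 40° for KBP on GO with a phase plate is one case whose cause isn't established.

Reclassify the unsupported data first, and if that does not supply the missing views, collect a trial set at 30–35° tilt.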